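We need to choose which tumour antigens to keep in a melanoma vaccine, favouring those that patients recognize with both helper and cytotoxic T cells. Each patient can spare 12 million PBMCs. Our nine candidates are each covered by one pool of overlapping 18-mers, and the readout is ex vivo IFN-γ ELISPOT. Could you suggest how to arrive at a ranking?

CD8 cells respond to these peptides while still on their selection beads, without extra presenting cells, about as well as CD4-depleted PBMCs do. One separation therefore gives you 24 wells per subset, enough for nine duplicate pools plus controls. Depleting two half-samples would give only twelve.

1. Suspend the PBMCs in 2 ml of PBS with 2% serum. Rock for 20 minutes at 4°C with five to ten washed anti-CD8 Dynabeads per expected CD8 cell.
2. Collect the unbound cells on a magnet, clear them again, and pellet them for CD4 testing. Wash the bound cells twice for CD8 testing.
3. Resuspend each fraction in 2.4 ml of medium and dispense 100 µl per well.
4. Incubate for 24 hours with each peptide at 3.3 µg/ml for CD8 or 0.33 µg/ml for CD4.
5. Rank antigens within each subset by background-subtracted spots per 500,000 starting PBMCs, and favour those high on both lists.

A shared dose could mislead you, since the low one can miss CD8 responses and the high one may lose two thirds of CD4 spots. Selecting CD4 cells on beads may cost as much. These losses are thinly documented, so first titrate both fractions and compare against conventional depletion in known responders. Treat borderline responses cautiously.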